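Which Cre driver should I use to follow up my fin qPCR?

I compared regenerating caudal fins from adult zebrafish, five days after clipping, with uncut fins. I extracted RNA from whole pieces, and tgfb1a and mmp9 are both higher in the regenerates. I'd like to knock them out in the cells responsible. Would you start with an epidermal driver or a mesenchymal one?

Test erythrocytes before choosing either. In adult newts, these nucleated cells express TGFβ1, BMP2 and metalloproteases and accumulate in blastema vessels, which can raise bulk expression without resident cells changing. Zebrafish red cells are nucleated too, but the evidence comes from one newt species and other labs' findings are mixed, so check your fish.

Run whole blood beside both fin samples. If it is positive, assay purified erythrocytes with no-RT controls. Then use in situ hybridization on day-five sections to see whether the positive cells are red cells inside vessels. Meanwhile, claim only whole-fin enrichment.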